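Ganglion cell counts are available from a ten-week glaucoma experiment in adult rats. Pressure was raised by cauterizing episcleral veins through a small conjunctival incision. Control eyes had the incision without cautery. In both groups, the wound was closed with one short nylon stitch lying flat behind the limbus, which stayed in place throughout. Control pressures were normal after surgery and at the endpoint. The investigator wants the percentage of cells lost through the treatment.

If controls average C cells and treatment destroys a fraction L, treated eyes average T = C(1 − L). This requires controls free of pressure damage. That assumption can fail when a flat suture encircles the globe for weeks, since the ring can apparently tighten and raise pressure. Here the nylon is a single wound stitch, so there is no ring to constrict the eye. Use the controls as they are, and report the loss as 100 × (1 − T/C) percent, with a confidence interval calculated by animal.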